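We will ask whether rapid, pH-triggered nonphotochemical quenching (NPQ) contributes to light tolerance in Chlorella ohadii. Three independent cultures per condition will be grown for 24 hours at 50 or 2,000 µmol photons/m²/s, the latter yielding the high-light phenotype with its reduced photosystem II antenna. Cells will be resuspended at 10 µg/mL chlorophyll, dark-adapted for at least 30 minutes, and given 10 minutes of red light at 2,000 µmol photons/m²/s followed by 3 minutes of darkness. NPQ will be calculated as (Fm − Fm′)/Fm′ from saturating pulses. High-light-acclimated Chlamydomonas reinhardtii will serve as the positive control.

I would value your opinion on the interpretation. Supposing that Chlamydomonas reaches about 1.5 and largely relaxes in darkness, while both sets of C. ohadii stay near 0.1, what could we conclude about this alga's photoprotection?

The natural reading is that C. ohadii makes little use of rapid, pH-triggered quenching. The large, reversible Chlamydomonas signal shows that the assay can detect it, and 0.1 is very small by comparison.

Might the reduced antenna absorb too little light to acidify the lumen? That would require the assay to excite the cells much less than the conditions they tolerate. Here it matches their growth irradiance, roughly the photon flux of full sunlight, using red light that chlorophyll absorbs well. Ten minutes is ample, since the pH gradient forms within seconds. The low-light cells, with their larger antennae, also fail to quench. Any mechanism that stayed idle under this illumination could hardly explain growth at the same intensity.

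The straightforward conclusion therefore holds: rapid, pH-triggered NPQ contributes little to this alga's tolerance of 2,000 µmol photons/m²/s, and high-light acclimation does not induce it. Protection must come mainly from other processes. The smaller antenna, efficient photosystem II repair, alternative electron flow and antioxidants are candidates, although this experiment does not distinguish among them.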